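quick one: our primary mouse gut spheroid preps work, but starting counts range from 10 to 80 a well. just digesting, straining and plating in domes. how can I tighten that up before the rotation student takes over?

The biggest gain will come from counting what you plate, since digests vary a lot in yield and fragment size. After straining, resuspend in a known volume, count epithelial fragments in two or three 10 µL drops, and seed a fixed number per dome. Try 100, 250 and 500 per 25 µL dome once, and keep whichever gives about 30 to 50 spheroids. If your digest gives mostly single cells, count live cells instead and titrate from about 5,000 to 20,000.

Your old counts will tell you what else to fix. If wells from the same prep differ, it's usually fragments settling or gel starting to set. Make one master mix on ice with 10 to 20% spare, use chilled tips, and remix gently every two or three domes. Take off nearly all the supernatant first so the gel concentration stays constant, plate onto a warm plate, and let it set for 10 to 15 minutes at 37°C before adding medium.

If wells agree but preps differ, standardise the digest. Fix the mouse age range, gut segment and length, enzyme lot, time, number of pipetting strokes and strainer size. Use single-use enzyme aliquots, and coat tips and tubes with 1% BSA, because fragments stick to plastic. Adding 10 µM Y-27632 for the first two days evens out survival, and sticking to one lot of gel and medium helps too. If yours are collagenase/dispase digests of crypt-depleted adult small intestine and some mice stay poor, try letting half a digest attach to set gel in liquid medium for an hour before covering it with more gel. Those cells can start more reliably that way, though it may not tighten the counts.

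For the handover, write a one-page protocol with a photo of a properly finished digest, and score on the same day with the same size cutoff. Then split one piece of tissue and run it side by side with the student, which separates handling differences from mouse differences.

Getting replicate wells within about 20% of each other is a reasonable aim, though mice will still differ. If you need tighter than that and aren't measuring primary yield, passage once and reseed counted cells for the experiment.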